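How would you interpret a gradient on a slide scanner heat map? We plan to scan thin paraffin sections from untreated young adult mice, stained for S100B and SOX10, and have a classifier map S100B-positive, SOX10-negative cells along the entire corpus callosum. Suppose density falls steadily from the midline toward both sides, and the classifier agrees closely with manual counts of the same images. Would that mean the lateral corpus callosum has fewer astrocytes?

A map like that reflects both how many astrocytes are present and what share of them stain. In thin paraffin sections of young adult mouse brain, S100B labels nearly all GFAP-positive cells at the midline but can miss a third or more in the lateral corpus callosum. The reason is unresolved, but the gap could produce your gradient without any fall in astrocyte density. Manual agreement doesn't help, because you and the classifier see the same stain. Excluding SOX10-positive cells cannot restore unlabeled ones.

Add GFAP and count fixed midline and lateral positions separately. Call the result GFAP-positive density, since GFAP may miss cells too. To check your staining, co-stain about three mice for S100B, GFAP and DAPI, ideally with SOX9. In blinded z-stacks taken with identical settings, count confirmed astrocyte bodies lacking S100B, with the midline as your positive control. Don't apply a fixed correction, because another antibody or preparation might change the gap.

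Until that check is done, conclude only that fewer S100B-labeled, SOX10-negative cells are detected laterally.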